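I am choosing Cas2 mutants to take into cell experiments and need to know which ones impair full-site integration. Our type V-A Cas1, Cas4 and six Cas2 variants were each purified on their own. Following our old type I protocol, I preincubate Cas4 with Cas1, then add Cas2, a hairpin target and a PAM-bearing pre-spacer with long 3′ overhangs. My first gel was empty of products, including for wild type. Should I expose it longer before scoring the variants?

The telling detail is that Cas4 meets Cas1 before it meets DNA. With individually prepared type V-A proteins, that can abolish trimming, leaving no Cas2 variant anything to integrate. Longer exposure will not rank them.

Reverse the order. In your magnesium buffer, with 1 mM DTT, digest 10 nM pre-spacer using around 5 µM Cas4 by itself at 18 °C for 30 minutes. Run a titration and time course beforehand so that you shorten the DNA without losing it. Split this digest, and give each portion 1 µM Cas1, 150 nM hairpin and one Cas2 variant at a fixed concentration within 5–10 µM. Hold at 30 °C for 30 minutes, terminate with EDTA and proteinase K, and compare full-site bands on denaturing gels.

Since this inhibition is documented only qualitatively in one system, first try wild type staged, mixed simultaneously and without Cas4. Co-expressed, co-purified complexes are a fallback. If you only care about joining, use a pre-trimmed substrate and omit Cas4, which also checks your integrase.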